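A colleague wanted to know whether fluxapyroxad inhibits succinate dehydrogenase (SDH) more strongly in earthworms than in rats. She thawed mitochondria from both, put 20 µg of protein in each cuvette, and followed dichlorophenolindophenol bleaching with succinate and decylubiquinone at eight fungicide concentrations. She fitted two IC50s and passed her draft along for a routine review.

The measurements need repeating. Decylubiquinone competes for the fungicide's binding site, so both IC50s are probably inflated, perhaps unequally. Omit it and record succinate-driven cytochrome c reduction at 550 nm, subtracting a malonate blank. Load the cuvettes by uninhibited SDH activity, because equal protein can supply different activities and thereby shift IC50.

This readout includes complex III, so titrate both species again using 20 mM glycerol-3-phosphate, still without added quinone. That substrate skips SDH. If inhibiting it takes far more fluxapyroxad, the draft can attribute the succinate result to SDH.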